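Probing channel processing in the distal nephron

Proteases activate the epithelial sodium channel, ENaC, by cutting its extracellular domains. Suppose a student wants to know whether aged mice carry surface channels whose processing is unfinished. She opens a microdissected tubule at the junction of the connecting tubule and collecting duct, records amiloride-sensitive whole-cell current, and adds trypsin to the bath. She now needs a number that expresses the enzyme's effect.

A simple before-and-after ratio misleads because this segment's current grows spontaneously. Nor is there a dependable plateau, since the trypsin response crests within roughly 3–5 minutes and then fades. Instead, remove and restore amiloride in two-minute cycles throughout, adding trypsin at time zero. Divide the amiloride-sensitive current at +3 minutes by that at −1 minute. Then subtract the average of the same ratio in mock-treated cells matched for segment, age and genotype. The remainder estimates the relative trypsin-activatable current. Because this schedule comes from a single laboratory, confirm the peak time beforehand.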